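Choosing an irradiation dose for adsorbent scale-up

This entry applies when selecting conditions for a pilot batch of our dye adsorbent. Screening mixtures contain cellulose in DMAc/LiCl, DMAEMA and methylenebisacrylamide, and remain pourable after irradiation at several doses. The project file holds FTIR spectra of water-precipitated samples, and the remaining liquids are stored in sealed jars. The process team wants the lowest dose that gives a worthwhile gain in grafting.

The natural first move is to plot the existing ester/cellulose ratios against dose. However, insoluble PDMAEMA microgel can supply most of that signal and exaggerate the benefit of irradiation. Remove it before choosing.

1. Reserve some of each liquid unseparated, because the bias varies and has no universal correction.
2. Dilute 10 mL to 50 mL with DMAc containing 6.6 wt% LiCl. Above all, exclude water, which regenerates cellulose around the particles.
3. Centrifuge (1,450 × g, 10 minutes) and filter the supernatant through a 10–16 µm frit. This works because the particles measure about 30 µm.
4. Precipitate the filtrate in 500 mL of deionized water to recover the cellulose.
5. Soak the product, pellet and reserved portion for five days, renewing the water on alternate days to extract soluble residues. Vacuum-dry them.
6. Record all spectra. A pellet band at 897 cm⁻¹ signals lost cellulose, so the filtrate may be unrepresentative.
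7. Select the dose using the filtrate product's I(1724)/I(897), which tracks relative grafting without proving attachment. List microgel mass separately to show diverted monomer.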